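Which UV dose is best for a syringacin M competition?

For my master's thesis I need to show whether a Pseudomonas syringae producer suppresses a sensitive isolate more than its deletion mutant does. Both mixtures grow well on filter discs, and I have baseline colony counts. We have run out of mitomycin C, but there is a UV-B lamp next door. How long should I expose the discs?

Skip the lamp and dry your discs. Mitomycin C raises transcription, but don't expect it or UV to deliver suppression, since syringacin M probably remains inside the cells. Desiccation lets it out.

Give the mixtures 16 hours of growth, then four hours sealed above saturated MgCl₂. Return them unrinsed to fresh calcium-supplemented medium until 48 hours after spotting, because the difference needs regrowth. A positive log10(sensitive CFU with mutant / sensitive CFU with producer) indicates suppression. Only one strain pair supports this, so run undried discs alongside.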